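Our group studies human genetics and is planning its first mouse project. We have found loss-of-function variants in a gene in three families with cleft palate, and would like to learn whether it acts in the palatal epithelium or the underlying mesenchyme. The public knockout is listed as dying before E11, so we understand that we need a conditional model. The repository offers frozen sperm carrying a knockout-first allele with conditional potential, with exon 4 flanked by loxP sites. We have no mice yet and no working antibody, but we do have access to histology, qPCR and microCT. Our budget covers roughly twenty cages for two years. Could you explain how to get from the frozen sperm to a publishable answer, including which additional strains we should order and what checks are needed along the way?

Convert the allele to a clean floxed version, then delete it separately in each tissue. Order a Flp deleter such as Rosa26-FLPo, K14-Cre for epithelium, Wnt1-Cre2 for neural crest mesenchyme, and the Rosa26-mTmG reporter, preferably all on C57BL/6. First confirm that losing exon 4 disrupts every relevant transcript, and ask whether floxed mice are already available.

Have the repository or a core perform IVF, allowing three to four months. Verify targeting and the distal loxP site, which is sometimes missing. Meanwhile, map expression in wild-type palates at E12.5 to E14.5 by RNAscope, which needs no antibody.

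The recovered allele, tm1a, disrupts the gene, and crossing it directly to Cre will not give a conditional knockout. Cross to Flp first to produce tm1c, confirm cassette removal, breed Flp out, and check that homozygotes are normal.

Then mate Cre-positive flox/+ males to flox/flox females, giving one quarter mutants. K14-Cre should come from the father because it is active in oocytes. Wnt1-Cre2 can recombine in the male germline, so reverse that cross, and always genotype for the deleted allele. Check each driver with the reporter, and confirm exon 4 loss by qPCR on separated epithelium and mesenchyme at E12.5 to E14.5, since your allele may delete less readily than the reporter.

Score palates at E18.5, since mothers eat cleft newborns, aiming for 15 to 20 mutants per driver from several litters. Score blind against littermates, including Cre-positive heterozygotes. Use coronal histology at E13.5 to E15.5 to distinguish failed growth, elevation and fusion, and microCT for bone.

If Wnt1-Cre2 mutants die early or have small jaws, which can cause clefts secondarily, switch to the more palate-restricted Osr2-IresCre. If neither tissue gives a cleft, try flox/null embryos and an earlier epithelial driver, as K14-Cre can miss periderm.

If only one gives a cleft, the other may still need the gene, because even an early driver can leave enough undeleted cells to hide a defect. A second driver, even a later one, may reveal it. That doesn't hold everywhere, so check your qPCR before ordering one. Until you show near-complete loss, report "no cleft detected in this genotype" without calling the gene dispensable there.

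Expect your first mutants at 12 to 15 months. Allow roughly six cages for the floxed line, six for other strains and eight for timed matings, and order the Cre lines around month six to save costs.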